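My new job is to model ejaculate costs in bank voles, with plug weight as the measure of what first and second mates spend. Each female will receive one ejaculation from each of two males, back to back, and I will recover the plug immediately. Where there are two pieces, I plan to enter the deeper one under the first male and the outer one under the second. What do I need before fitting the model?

I must establish whose material I am weighing, which I can do by feeding one male carbon-13 lysine and analysing both ends of every piece by mass spectrometry. About a quarter of plugs will be mixed, intact ones included, and the remainder will be the second male's. When mixed plugs split, the deeper piece carries both males' protein and the outer only the second's, so my plan would inflate first-mate costs. I'll enter mixed plugs as missing for both males and index plug size by seminal vesicle mass, once checked against single-mating plugs.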